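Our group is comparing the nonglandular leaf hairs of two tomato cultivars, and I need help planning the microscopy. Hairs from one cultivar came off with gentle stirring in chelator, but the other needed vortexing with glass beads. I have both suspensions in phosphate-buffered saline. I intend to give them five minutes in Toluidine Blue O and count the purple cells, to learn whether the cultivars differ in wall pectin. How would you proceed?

Establish the staining time first, or you may mistake a handling effect for a cultivar difference. In Arabidopsis, vortexed trichomes color within five minutes, while stirred ones should get about an hour, probably because intact walls delay the dye. That timing may not transfer to tomato, so you need your own series.

1. Using a cut tip, combine 20 µL of each suspension with 20 µL of 0.02% (w/v) aqueous dye as a starting concentration.
2. Keep replicate tubes dark for 5, 30, 60 and 120 minutes.
3. Rinse if necessary, mount in buffer, and tally pinkish purple, faint and clear hairs by bright field.
4. Compare the cultivars at a single time when both positive fractions have leveled off. Extend the series if either is still rising.

Color in the vortexed sample will confirm that the dye works. Test both suspensions with Ruthenium Red too. If pale hairs stain red, they contain pectin and your Toluidine Blue conditions need more work. Consider low pectin only when both stains remain weak despite long incubation, and follow up with a chemical assay.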